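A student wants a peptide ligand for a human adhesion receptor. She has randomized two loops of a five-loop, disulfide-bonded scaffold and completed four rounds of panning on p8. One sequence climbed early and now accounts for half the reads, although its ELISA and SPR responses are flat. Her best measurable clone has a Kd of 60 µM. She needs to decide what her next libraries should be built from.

Even her best Kd lies near the detection limit. Slightly weaker binders will therefore look negative, yet multivalent capture can favor them, and that advantage multiplies every round. Since starting affinity need not predict improvement, the dominant clone could be her best parent, and she should advance both.

Growth advantages also multiply, and precedent is slim, so she should test competition with the confirmed peptide and pan single-position mutants with and without target. If selection depends on target, she should seek new contacts by randomizing the three untouched loops separately, fixing the original two. Weak binding needs avidity, so improvement on p8 must precede p3.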